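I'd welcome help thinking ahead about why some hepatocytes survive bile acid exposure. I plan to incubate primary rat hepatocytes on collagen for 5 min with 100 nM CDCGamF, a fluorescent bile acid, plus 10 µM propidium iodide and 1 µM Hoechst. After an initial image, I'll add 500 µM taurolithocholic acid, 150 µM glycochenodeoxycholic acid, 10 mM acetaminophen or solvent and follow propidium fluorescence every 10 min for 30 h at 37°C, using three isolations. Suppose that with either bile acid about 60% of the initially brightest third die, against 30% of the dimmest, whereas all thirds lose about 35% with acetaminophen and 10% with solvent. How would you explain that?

The survivors most likely accumulate less bile acid. CDCGamF brightness reflects net bile acid transport, so cells with weaker uptake or stronger export would receive a smaller intracellular dose of either toxic bile acid, consistent with their halved mortality.

Could the tracer itself be killing the brightest cells? If so, they would also die more often with solvent, yet every third loses only 10% after the same loading. Acetaminophen, which doesn't need bile acid transporters, kills all thirds equally, arguing against bright cells being generally fragile or sensitised by the tracer. The extra deaths are specific to bile acid challenge, which points to differences in bile acid accumulation between individual hepatocytes.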